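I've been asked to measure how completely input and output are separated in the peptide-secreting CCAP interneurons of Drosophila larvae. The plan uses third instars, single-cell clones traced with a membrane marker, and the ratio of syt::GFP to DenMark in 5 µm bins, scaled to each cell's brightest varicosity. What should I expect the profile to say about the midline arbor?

The usual worry is that overlapping neighbours will mimic a mixed branch, but single-cell clones remove that.

What bothers me more is that one signal represents all output, scaled to just one kind of site. Probes can be selective among forms of their target, and then a change of form looks like disappearance. I remember that antibodies to an HIV envelope subunit can light up the free protein on a blot and, for reasons unknown, miss what is probably its uncleaved precursor.

Along my cell, the change would be from dense-core peptide vesicles to small clear ones. I expect the ratio to plunge at the midline, suggesting a sharper separation than really exists.

That dip won't mean that output stops. CCAP midline arbors make clear-vesicle synapses despite weak syt::GFP, probably because the reporter mostly follows the peptide pool, and the brightest varicosity says nothing about its sensitivity to them. I'll add nsyb::GFP clones and peptide staining, and score input, synaptic output and peptide release separately. Bins with DenMark and nsyb::GFP but no peptide will count as provisionally mixed, pending serial-section immunogold electron microscopy.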